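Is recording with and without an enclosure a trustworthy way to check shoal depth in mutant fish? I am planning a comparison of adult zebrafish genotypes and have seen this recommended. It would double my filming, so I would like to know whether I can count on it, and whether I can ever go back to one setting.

A quick verdict of "normal" from one setting can overlook a severe phenotype. Enclosing the tank suppresses nrxn2 bottom-dwelling partly or wholly and reveals nrxn1 surface-dwelling, while wild types appear unaffected. Using both settings catches those cases, though other genes or chambers may follow a different pattern.

Film mutants and wild types both ways, using fresh shoals and one tank at one water depth. Score top, middle and bottom occupancy per shoal. Keep both settings for your line until you have excluded a meaningful change in the gap between genotypes.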